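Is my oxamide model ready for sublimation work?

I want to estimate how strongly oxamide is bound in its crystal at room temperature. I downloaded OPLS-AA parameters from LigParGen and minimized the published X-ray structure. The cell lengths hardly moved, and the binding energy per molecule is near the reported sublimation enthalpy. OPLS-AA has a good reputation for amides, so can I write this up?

Best answer: Not yet. LigParGen calculates its own charges, making it effectively a different force field from tabulated OPLS-AA. Its urea crystal becomes a dense amorphous solid at room temperature, probably through excessive charges, while minimized cell lengths and cohesive energy look respectable. That evidence covers one compound, so test oxamide yourself. Compare your amide charges with the tabulated ones, then run both models in a 5 × 5 × 5 supercell for at least 10 ns at ambient temperature and pressure, scaling each axis independently. Trust the energy only if the packing survives.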